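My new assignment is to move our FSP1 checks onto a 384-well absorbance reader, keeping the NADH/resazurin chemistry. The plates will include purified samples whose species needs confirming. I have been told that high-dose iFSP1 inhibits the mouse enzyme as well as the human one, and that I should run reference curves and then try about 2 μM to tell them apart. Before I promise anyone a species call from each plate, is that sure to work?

No, identifying species with iFSP1 is unvalidated. The inhibition itself I can count on. In this assay the IC50 is roughly 13 μM for purified mouse FSP1 and 0.3 μM for human, so 30 μM inhibits both substantially. Smaller wells give me no reason to expect otherwise, and I will not reject a mouse sample for it.

I need the reference curves first. I will dilute verified mouse FSP1 to 3 μM and human to 0.3 μM in 375 mM NaCl, 100 mM sodium phosphate, pH 7.0. After 10 minutes with an iFSP1 series or 0.1% DMSO, I will add NADH to 500 μM and read 340 nm every 15 seconds at room temperature, shaking at 300 rpm. Once the signal settles, I will start with 200 μM resazurin. Then I will take the slope of the first 10 readings, normalize to DMSO, and fit against log dose across three independent runs. That tells me how each protein behaves on this reader.

The species call needs a further step, because that recipe uses ten times more mouse enzyme, which could inflate the gap. I must repeat the curves with both verified proteins at one concentration, well below the inhibitor dose. I will try 0.2 μM, provided both give measurable rates.

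A dose near 2 μM is the first thing to try. Curves with equal Hill slopes are furthest apart at the square root of the product of their IC50 values, so I will recalculate it from my matched curves.

I am looking for the mouse reference to keep clearly more activity than the human one at that dose. If it does, I will run the unknowns at the same enzyme concentration beside both references. Otherwise, I will send them for intact mass and assign species from that.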